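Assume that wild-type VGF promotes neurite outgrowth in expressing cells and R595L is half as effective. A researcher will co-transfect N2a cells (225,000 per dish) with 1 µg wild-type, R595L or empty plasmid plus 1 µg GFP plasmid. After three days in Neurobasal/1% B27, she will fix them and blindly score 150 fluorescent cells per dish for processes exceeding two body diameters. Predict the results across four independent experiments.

I'm looking at an assay built for readily transfected cells that start out mostly round and can extend measurable processes, with GFP standing in for the test plasmid. N2a cells fit that description well.

Could differences in transfection efficiency masquerade as a variant effect? They could if she scored every cell, but she scores only fluorescent ones. A poorly transfected dish just takes longer to yield 150. Plasmids delivered together usually enter the same cells, so most green cells should also carry the test construct. To mimic a halved effect, about half the green cells would have to lack effective expression specifically in R595L dishes, repeatedly. That is unlikely with matched DNA amounts.

The method also needs room above baseline. Serum withdrawal itself makes N2a cells extend neurites, so the empty-vector value won't be zero. Still, exceeding two body diameters is a demanding threshold, and I wouldn't expect three days in this medium to push nearly every cell past it.

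I predict that wild-type will give the highest percentage of neurite-bearing cells, R595L an intermediate value and empty vector the lowest, with the mutant giving about half the wild-type increase above baseline. Purely as an illustration, 20% for empty vector and 40% for wild-type would put R595L near 30%. Counting error is roughly four percentage points per dish, so an individual experiment may blur neighbouring groups, but the means of four should show that order.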